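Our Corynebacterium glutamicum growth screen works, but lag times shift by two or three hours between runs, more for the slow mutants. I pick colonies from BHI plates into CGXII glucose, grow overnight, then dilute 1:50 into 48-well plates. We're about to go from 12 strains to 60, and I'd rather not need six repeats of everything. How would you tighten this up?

I'd add a BHI liquid preculture and inoculate the plates at a fixed OD. Your overnights probably end in different states, with fast strains long stationary and slow mutants still growing, and a 1:50 dilution carries those differences forward.

1. Grow several colonies from plates of a fixed age in BHI for about 8 hours at 30°C.
2. Transfer into CGXII glucose overnight, adjusting the inoculum for fast and slow groups so both are still exponential at harvest. One pilot run will give you the dilutions.
3. Inoculate prewarmed CGXII to a cuvette OD600 of 0.5 to 1. Thin inocula give longer, more variable lags.
4. Use one batch of medium base, adding iron and protocatechuate (30 mg/L) on the day, since iron availability strongly affects lag.
5. Keep volume, shaking and sealing constant, randomise positions, and include three wild-type wells per plate.

Compare maximum growth rates, and report lag as the difference from wild type on the same plate. Try this with wild type and two slow mutants on three separate days. If lags agree within about an hour, three independent runs should do for the screen.

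For 60 strains, single-use glycerol stock plates and deep-well precultures save a lot of picking and remove colony age as a variable.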